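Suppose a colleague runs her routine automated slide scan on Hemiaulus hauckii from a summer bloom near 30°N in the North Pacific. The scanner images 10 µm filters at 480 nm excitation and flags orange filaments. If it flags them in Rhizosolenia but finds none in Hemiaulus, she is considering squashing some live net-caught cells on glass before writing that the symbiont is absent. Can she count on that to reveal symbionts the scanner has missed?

Yes. In this host and setting, crushing reveals symbionts that filters miss. The supporting observations are informal, but they concern just this kind of bloom.

Without that step, she could report absence when nearly every host is occupied. The symbiont can fluoresce red and be invisible on filters, for reasons still unknown, and automating the search for orange does not help. The detections in Rhizosolenia do not validate the Hemiaulus zero.

She should work at sea, while cells are alive, crushing them slightly and teasing their contents apart. Simply transferring them to glass is usually insufficient. Under transmitted light and epifluorescence that passes red, she should look for trichomes with heterocysts, whatever their colour. About 30–50 cells from several chains will allow a comparison with filtered and intact portions of the same sample.

This gives prevalence, but no counts per litre. If the dispersed cells are empty too, she should report none detected and the number scored. If symbionts appear, she should replace the scanner's zero with the crushed-cell scores and count hosts separately.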